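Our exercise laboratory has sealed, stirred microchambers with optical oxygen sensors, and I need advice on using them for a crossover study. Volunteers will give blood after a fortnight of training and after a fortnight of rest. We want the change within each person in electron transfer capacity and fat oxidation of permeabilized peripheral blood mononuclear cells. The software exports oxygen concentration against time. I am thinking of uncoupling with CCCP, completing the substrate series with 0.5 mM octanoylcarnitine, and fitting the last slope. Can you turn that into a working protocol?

Your sensors follow the oxygen remaining in a closed volume, so the downward slope between injections gives the respiration supported by the mixture then present. The last slope represents capacity only if the last ingredient has not slowed the cells. In permeabilized human mononuclear cells uncoupled on NADH-linked substrates plus succinate, 0.5 mM octanoylcarnitine may be followed by just such a slowing, and an optical sensor will record it as an electrode would.

Your proposed fit could therefore give too low a capacity. Pairing the visits does not guarantee that the error disappears, since the size and regularity of the drop are not known. Leave that injection out, and proceed as follows at every visit.

1. Calibrate the sensors and measure background oxygen change in medium alone. Load two microchambers with equal numbers of cells from one preparation, and permeabilize them.

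2. Give the first chamber 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c.

3. Add CCCP in small increments, waiting for a readable slope each time, until the trace stops getting steeper.

4. Add 10 mM glutamate and 10 mM succinate. Fit the straight section after the injection disturbance has passed. This gives electron transfer capacity on those four substrates, and you should report it under that description.

5. Meanwhile, give the second chamber 1 mM ADP followed by 0.1 mM malate, and fit a baseline slope. This chamber never receives uncoupler.

6. Add 0.5 mM octanoylcarnitine and then 10 µM cytochrome c to the second chamber, and fit its slope again.

7. Convert the slopes to background-corrected oxygen consumption per million cells. Subtract the rate in step 5 from the rate in step 6 to obtain fatty acid oxidation.

Finally, calculate training minus rest for each volunteer, using step 4 for capacity and step 7 for fat oxidation.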